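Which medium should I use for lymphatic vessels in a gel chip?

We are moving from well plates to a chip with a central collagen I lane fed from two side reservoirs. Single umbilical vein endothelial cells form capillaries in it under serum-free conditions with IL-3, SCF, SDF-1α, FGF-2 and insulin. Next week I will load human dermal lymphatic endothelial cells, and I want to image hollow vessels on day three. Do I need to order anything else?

Most people would reuse that medium, but it gives lymphatic cells mostly cords, which seem to break apart. Keep your five factors and add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin to oppose regression. Include all four when you first fill the reservoirs, and renew everything at 48 hours. Expect branched, hollow tubes within 48–72 hours, without VEGF-C or phorbol ester. The evidence is mainly images from one laboratory, so run a chip without the drugs too, and check both for lumens in confocal cross-sections.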